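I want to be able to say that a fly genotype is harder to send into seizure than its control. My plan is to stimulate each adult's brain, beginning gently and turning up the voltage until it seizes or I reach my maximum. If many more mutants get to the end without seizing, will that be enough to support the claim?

I must first randomize fresh mutants and matched controls between low-start and high-start ladders in the same sessions, then compare the fraction seizing by the shared maximum. Fixed thresholds would give matching fractions. My single ladder cannot support the claim: few pan-neuronal AP-2µ knockdown flies seize on 5–30 V, while most do on 20–30 V, probably owing to the schedule. Other genotypes barely differ, so mine needs its own comparison. If the high start yields more seizures, I will report schedule dependence and assign no high thresholds to low-start non-responders.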